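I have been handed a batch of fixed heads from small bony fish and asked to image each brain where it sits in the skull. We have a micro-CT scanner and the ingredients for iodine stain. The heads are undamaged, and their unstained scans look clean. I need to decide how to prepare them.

My first thought is to soak them whole, but those clean scans cannot tell me what iodine will do. Lenses absorb enough to harden the X-ray beam, casting streaks and a dark band between the eyes. Nearby brain could read falsely low, and calibration cannot repair a local error.

So both lenses come out before staining. Keeping each head moist, I will make a small incision where cornea meets sclera, cut the suspensory ligament and accommodatory muscle, and lift the lens without tugging. The eye cups stay, so that the optic nerves and brain are undisturbed.

Must I open the skull? No, regularly replaced stain reaches a small fish's brain within days. For fish around 9 cm, I will start with four days in 50 mL of aqueous 1% iodine and 2% potassium iodide (w/v), stirred at room temperature and changed daily.

The evidence on lenses is preliminary, so I will scan a pilot at every change, checking the orbits for streaks and the slowest brain region for clear edges.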